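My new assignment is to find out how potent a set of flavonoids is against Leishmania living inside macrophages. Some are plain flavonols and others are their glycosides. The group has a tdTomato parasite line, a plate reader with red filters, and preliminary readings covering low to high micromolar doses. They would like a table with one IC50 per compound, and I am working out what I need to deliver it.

The aglycones decide my design. I would expect their mostly green fluorescence to be harmless beside tdTomato, yet in macrophages they can contribute red background at tens of micromolar. I cannot rely on washes or blanks to remove it. If I simply fit the existing readings, an active compound could look useless. Their IC50s will therefore come from stained amastigotes, and I need chamber slides from the start.

First I will follow an untreated infection to pick the endpoint. Two days of treatment should be workable, but the signal may wane beyond the second day of infection. Then I will infect and dose slides and plates together, including vehicle and miltefosine.

I will fix the slides, stain them with Giemsa, and work through 200–500 macrophages per culture with the oil objective. Percent infected times mean amastigotes per infected cell gives my index. I will turn that into inhibition with 100 × (1 − treated index/vehicle index) and fit it by nonlinear regression.

Can the reader handle the glycosides? It may, since a free 3-hydroxyl is the suspected culprit and rutin has a sugar there. That explanation is unproven and the evidence is slim, so every compound and dose gets washed, uninfected macrophage controls. I will flag doses where those exceed vehicle variation or where infected wells gain signal as the dose increases.

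Only unflagged, background-corrected readings go into 100 × (1 − treated signal/vehicle signal). If they straddle 50%, I can fit them. If not, I will tabulate the percentages and let microscopy supply the IC50. I won't trust a matched cell-blank correction until counts support it.

Two checks remain. Miltefosine should give similar answers both ways, which vouches for the reporter alone. I also need macrophage CC50s at the same exposure, so my table can show CC50/IC50. A ratio around 1 or lower could mean I am just injuring the host.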